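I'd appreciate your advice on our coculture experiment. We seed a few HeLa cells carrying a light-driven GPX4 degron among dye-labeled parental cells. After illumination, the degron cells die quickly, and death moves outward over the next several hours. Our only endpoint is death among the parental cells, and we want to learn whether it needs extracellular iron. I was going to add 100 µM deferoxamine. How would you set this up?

Your choice fits. Deferoxamine's poor permeability causes trouble when testing the acutely triggered cells themselves, which calls for permeable 2,2′-bipyridyl. You are asking about extracellular iron and parental cells, and deferoxamine reaches that iron readily.

Apply 100 µM or vehicle before illumination and throughout recording. Plot parental-cell death over time and compare curve areas. Reduced spread supports an extracellular iron requirement, although that location is inferred. Outcomes differ from lab to lab, so verify in your cocultures that the degron cells still die under treatment.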